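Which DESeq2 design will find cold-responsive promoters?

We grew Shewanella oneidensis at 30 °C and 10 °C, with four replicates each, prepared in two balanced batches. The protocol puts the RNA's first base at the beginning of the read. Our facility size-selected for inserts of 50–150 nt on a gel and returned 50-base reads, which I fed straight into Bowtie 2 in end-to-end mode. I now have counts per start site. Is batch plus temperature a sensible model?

That model is fine, but check how the counts were made before fitting it. A 50-nt gel cutoff can still leave roughly half your reads running into adapter. Most would fail your alignment, so a promoter that shifts toward short products in the cold could look as though it had stopped initiating.

Plot where your protocol's 3′ adapter begins in each sample's raw reads. If it is scarce and almost everything mapped, keep your table. Otherwise, trim it from the 3′ side and realign, retaining reads that needed no trimming. Try ever shorter exact 5′ prefixes of the failures, taking the first match and going no lower than 14–16 nt. Shuffled reads will show whether that floor admits too many accidental hits. The recovered ends should pile up at known starts.

Now make separate strand-specific tables for full-length reads, short inserts with visible adapter, and other rescued prefixes. Fit your model to the first two individually, since different promoters may dominate each and pooling could exaggerate productive transcription. Be cautious about calling the short class abortive, as library preparation can also shorten inserts.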